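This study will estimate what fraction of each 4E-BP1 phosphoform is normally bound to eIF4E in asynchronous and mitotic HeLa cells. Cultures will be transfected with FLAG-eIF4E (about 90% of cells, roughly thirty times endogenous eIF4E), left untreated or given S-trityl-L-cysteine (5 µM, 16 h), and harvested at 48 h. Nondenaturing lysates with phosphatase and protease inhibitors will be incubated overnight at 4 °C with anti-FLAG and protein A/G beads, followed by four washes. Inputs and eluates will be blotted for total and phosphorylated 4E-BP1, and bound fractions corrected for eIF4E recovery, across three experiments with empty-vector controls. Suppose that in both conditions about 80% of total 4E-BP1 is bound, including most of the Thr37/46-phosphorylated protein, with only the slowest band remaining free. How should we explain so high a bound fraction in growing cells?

I notice that the bait is also one of the reactants in the equilibrium being measured. Normally, 4E-BP1 competes with eIF4G for a limited supply of eIF4E. Raising eIF4E thirtyfold in nearly every cell removes that competition and probably raises free eIF4E by even more than thirtyfold.

Would that be enough to capture phosphorylated protein? Thr37/46 phosphorylation weakens binding substantially without abolishing it, while further phosphorylation at Thr70 and Ser65 weakens it more. As an illustration, a form that is 10% bound becomes about 77% bound when free eIF4E rises thirtyfold. That is the size of the result, and only the weakest binder, the slowest band, would be expected to escape. Correcting for eIF4E recovery accounts for losses on the beads but cannot undo this shift, and empty-vector controls only test background sticking.

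Then I consider the overnight incubation. It lets free 4E-BP1 find excess bait after lysis, while the washes let weak complexes dissociate. Either could distort the fractions, so the eluate is no snapshot of the cell. Dephosphorylation in the tube seems a lesser concern, since inhibitors are present and the bound protein still carries Thr37/46 phosphate.

I would explain the 80% mainly as mass action from overexpressed eIF4E, possibly reinforced after lysis. It shows that Thr37/46-phosphorylated 4E-BP1 can bind when eIF4E is plentiful, but not that most is normally bound or that translation is repressed. The similarity between asynchronous and mitotic cells may simply reflect saturation. I would repeat the measurement on untransfected cells with a short m7GTP-resin capture or endogenous eIF4E immunoprecipitation, blotting input, bound and unbound fractions. I would expect a lower bound fraction, dominated by hypophosphorylated forms.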